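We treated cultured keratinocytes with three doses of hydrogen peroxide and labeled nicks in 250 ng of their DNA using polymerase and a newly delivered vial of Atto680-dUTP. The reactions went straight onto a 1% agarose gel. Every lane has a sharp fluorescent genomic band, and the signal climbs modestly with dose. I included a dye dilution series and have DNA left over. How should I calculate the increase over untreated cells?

Relabel your spare DNA and put the stopped reactions through P30 gel-filtration spin columns before running them. Certain lots of Atto680-dUTP contain fluorescent contaminants that land at the genomic position, flattening relative increases in a way your dilution series cannot fix.

Check this vial with full-dye controls lacking DNA or polymerase, loaded both crude and purified. Once the purified controls are nearly blank, subtract the no-polymerase intensity, divide by recovered DNA in the band, and compare with untreated cells. Until then, regard your present intensities as ceilings on incorporation.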